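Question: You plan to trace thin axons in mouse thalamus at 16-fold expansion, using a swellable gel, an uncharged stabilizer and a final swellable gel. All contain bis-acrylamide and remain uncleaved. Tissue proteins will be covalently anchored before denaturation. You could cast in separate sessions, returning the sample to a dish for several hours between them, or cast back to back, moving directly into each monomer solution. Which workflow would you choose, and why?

Model answer: Protein loss during extra handling is the obvious objection to separate sessions, but the proteins are covalently anchored.

The more important consideration is that both workflows restart polymerization within an existing polymer. Setting seldom uses every reactive group. Those left tethered to the network can enter the next reaction, so that structures intended merely to interpenetrate become chemically joined.

In this case, bis that has reacted once leaves a pendant vinyl group. Going directly into new monomer lets the stabilizer bond to the first gel, and the final gel bond to what precedes it. These bonds probably obstruct chain rearrangement, giving reduced or irregular expansion and less reliable tracing. Some protocols succeed despite this, so failure is not inevitable.

I would choose separate sessions, because they leave room to eliminate the pendant groups. Waiting or washing alone cannot be relied on to do that. In each interval, I would supply radicals without monomer, using 0.2% ammonium persulfate and 0.2% TEMED in pure water for 2.5 hours at 37 °C with gentle agitation. I would then wash for 30 minutes at 37 °C and 30 minutes at room temperature to prevent premature setting of the next solution. I would check fluorescence after treatment, and measure the benefit by comparing scale, distortion and axon continuity in adjacent quenched and unquenched slices.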